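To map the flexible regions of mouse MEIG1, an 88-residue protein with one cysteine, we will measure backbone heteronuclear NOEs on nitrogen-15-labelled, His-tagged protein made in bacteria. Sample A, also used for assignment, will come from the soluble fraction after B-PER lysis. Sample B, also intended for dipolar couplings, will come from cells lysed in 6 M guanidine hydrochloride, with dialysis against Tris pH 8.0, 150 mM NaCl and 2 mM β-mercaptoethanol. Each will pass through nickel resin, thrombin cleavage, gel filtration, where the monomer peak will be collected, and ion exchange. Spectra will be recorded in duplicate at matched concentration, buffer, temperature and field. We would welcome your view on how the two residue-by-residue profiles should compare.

Heteronuclear NOEs report how much each backbone N–H bond moves on picosecond to nanosecond timescales. Comparing two preparations relies on their being the same molecule, with the same fold and tumbling rate, so the question is whether sample B can retain any memory of the guanidine.

Misfolding or aggregation is the obvious possibility. Proteins that refold badly tend to have several domains, disulfides that can scramble, or cofactors to reacquire. MEIG1 is a small single domain, and its lone cysteine cannot form an internal disulfide. Gel filtration removes aggregates and disulfide-linked dimers, and ion exchange provides a further selection. To change the profile, a substantial share of the purified monomer would have to stay trapped in another fold for days, which is unlikely at this size. Poor refolding would mainly cost you yield, and a second fold would show itself as shifted or extra HSQC peaks.

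I also considered chemical carryover. The cysteine could acquire a mercaptoethanol adduct during dialysis, but this would probably perturb only a few neighbouring resonances, and it would add a recognisable 76 Da. Guanidine and B-PER detergent should both be negligible after three columns. Thrombin leaves the same N-terminus on both samples.

I would expect the two profiles to superimpose within the scatter of your duplicates, roughly 0.05 for well-resolved peaks. Ordered residues should lie at about 0.75–0.85, depending on field, with dips at the same mobile loops and low or negative values at disordered termini, including any tag remnant. Overlay the HSQC spectra when transferring the assignments from A to B, and record B's NOEs before adding alignment medium. Either sample should then give you the same map of flexibility.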